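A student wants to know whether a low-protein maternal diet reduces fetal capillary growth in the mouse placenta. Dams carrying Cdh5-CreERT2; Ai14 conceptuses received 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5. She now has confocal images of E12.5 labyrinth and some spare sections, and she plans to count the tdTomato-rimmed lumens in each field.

**Is every red-rimmed lumen a capillary?** No. Alongside fetal endothelium and roughly 70% of hematopoietic progenitors, this pulse labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I), which border maternal blood.

**Which layer stays dark?** The second syncytial layer, SynT-II, lies unlabeled between red trophoblast and red endothelium.

**How should she count?** She should count lumens lined by Endomucin-positive endothelium. Because evidence for this pattern is limited, she should also stain neighboring sections for MCT1 (SynT-I) and MCT4 (SynT-II), expecting tdTomato to overlap only MCT1.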